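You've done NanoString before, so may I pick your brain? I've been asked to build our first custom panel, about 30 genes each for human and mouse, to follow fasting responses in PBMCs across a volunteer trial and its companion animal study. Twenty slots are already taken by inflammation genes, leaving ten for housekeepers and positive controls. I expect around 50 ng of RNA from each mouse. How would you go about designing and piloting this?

I'd use four slots for housekeepers, four for fasting controls and two for cell composition, choosing separately for each species. NanoString's technical controls are built in and cost no slots.

For humans, PDK4, CPT1A, SLC25A20 and PLIN2 are well-supported fasting markers. In mouse PBMCs after a 24-hour fast, Cpt1a and Slc25a20 can stay flat and Plin2 can fall, so start with Srebf1, Insig1 and Scd1, which should drop as falling insulin turns down SREBP-1. This varies between labs, so before ordering, screen them by qPCR in about six fed and six fasted mice under your own protocol, alongside Pdk4 and the glucocorticoid targets Fkbp5 and Tsc22d3. Keep what responds and is abundant enough to count. If nothing qualifies, verify fasting with ketones and liver expression.

Screen TBP, HPRT1, GUSB, POLR2A, PPIA and their mouse counterparts too, keeping the steadiest four. For composition, I'd use CD14 and CD3E in humans and Csf1r and Cd19 in mice. Fasting lowers circulating monocytes, which can mimic reduced inflammation, so get blood counts as well.

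Your 50 ng suits a SPRINT but is below the usual 100 ng for MAX or FLEX. Quantify by fluorescence and elute small, since the sample must fit in about 5 µL. Pilot one 12-lane cartridge per species, running three fed and three fasted samples at both 50 and 100 ng, pooling mice if needed. Hybridize at 65°C for a consistent 18 to 20 hours.

Resting cytokines may sit near background. If key ones do, use the low-input amplification kit for that whole study, or measure them by qPCR.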